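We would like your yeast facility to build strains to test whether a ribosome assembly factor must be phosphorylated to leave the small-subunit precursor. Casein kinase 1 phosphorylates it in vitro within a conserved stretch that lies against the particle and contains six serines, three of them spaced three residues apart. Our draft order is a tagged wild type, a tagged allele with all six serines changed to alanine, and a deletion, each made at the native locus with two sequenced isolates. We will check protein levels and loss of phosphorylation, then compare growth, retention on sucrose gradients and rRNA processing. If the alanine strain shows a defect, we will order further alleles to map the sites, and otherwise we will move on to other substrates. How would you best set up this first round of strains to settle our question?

The order is built around a stopping rule, so it matters most whether a normal alanine strain would mean that phosphorylation is dispensable. Several routes to a false answer are already covered. Native expression and protein measurements address dosage, two sequenced isolates make a stray mutation an unlikely explanation, and the tagged wild type controls for the tag. The deletion shows what losing the factor costs, although a factor stuck on the particle could behave quite differently.

The position of the serines is harder to set aside. Casein kinase 1 favours a serine three residues beyond a phosphorylated one, which makes the three regularly spaced serines the likeliest targets. What are the other three doing? In a conserved stretch lying against the particle, their hydroxyl groups may help hold the factor in place. Changing all six could therefore remove the release signal while also weakening the contact that the signal normally breaks.

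Such a protein might bind well enough to work, yet fall off without the kinase. It would be present at normal levels, lack phosphorylation, and give normal growth, gradients and rRNA processing. Every planned check would pass, and a real mechanism would be abandoned. The mapping alleles that could expose the error would never be ordered, because they depend on first seeing a defect.

Nothing given shows that this cancellation occurs, but it is plausible, and one more allele built in parallel costs little. Retention of a triple mutant alongside a normal sixfold mutant would point to just such a bypass. The sixfold mutant remains useful because neighbouring serines might accept phosphate when the preferred sites are gone.

The first round should therefore contain the three drafted strains plus an allele with only the three spaced serines changed to alanine, also as two isolates. As a precaution, compare how readily salt strips each tagged protein from precursors. If both mutants bind and leave normally, with loss of phosphorylation confirmed, moving on would be reasonably safe.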